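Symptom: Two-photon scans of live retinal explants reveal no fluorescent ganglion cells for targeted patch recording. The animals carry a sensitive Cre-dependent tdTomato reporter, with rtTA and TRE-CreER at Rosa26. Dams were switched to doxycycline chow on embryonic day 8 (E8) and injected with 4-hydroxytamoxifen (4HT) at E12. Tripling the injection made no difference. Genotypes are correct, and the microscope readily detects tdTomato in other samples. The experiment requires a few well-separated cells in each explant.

Dark explants arise when the cells contain no CreER at the time 4HT arrives. A Tet-responsive promoter that stays idle through early embryogenesis can become unresponsive, probably because it is epigenetically silenced. By E8, doxycycline is likely to be too late, and a larger injection has almost nothing to act on. Delivering the drug in food and looking for live fluorescence do not alter this, because the failure comes before the reporter is switched on.

Correct the feeding date in new pregnancies first.

1. Put females on doxycycline chow at about E3, and within E2–E4, using the plug date. Do not wait for weight gain. Chow containing 1.75 mg/g is one option, and continuing it through E13 is a sensible pilot.
2. Keep a single intraperitoneal 4HT injection at E12. Restart the titration from low doses, since the earlier failures say little about the amount needed. Hold the feeding schedule constant.
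3. Run chow-only litters to detect background, and positive-control litters given doxycycline from conception plus 4HT. Avoid that very early start for experimental animals, as it can allow untimed recombination.
4. Scan whole retinas and sort them into blank, sparse (1–50 cells), and denser groups. Choose the regimen that most often provides isolated cells.
5. For N usable retinas, prepare at least N/p across several litters, where p is the usable fraction in the pilot. Allow for about a third being empty even when the regimen works.

If chow-only animals fluoresce, reduce the doxycycline or begin at E4. If the positive controls are dark too, check drug delivery and the reporter. Do not assume that neighboring red cells share one recombination event.

Support for this window is limited, and reporters can differ a thousandfold in sensitivity. A small E8 group run beside the E3 group will test the diagnosis in your own colony.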